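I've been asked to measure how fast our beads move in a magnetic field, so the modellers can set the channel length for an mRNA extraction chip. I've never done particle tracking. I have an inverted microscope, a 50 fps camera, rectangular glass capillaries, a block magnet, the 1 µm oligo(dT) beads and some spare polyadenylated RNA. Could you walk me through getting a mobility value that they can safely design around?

Track single beads moving sideways through still liquid in a known field, and give the modellers the slow end of the distribution, since those beads set the channel length.

- Load beads with RNA at the intended ratio, then dilute to about 1 to 5 µg/mL in the chip's actual binding buffer. Keep the loaded stock in that buffer too, since in water it can form clumps within minutes that overstate mobility. Aim for at least twenty diameters between beads, because chains move faster than singles. Prepare unloaded beads for comparison.
- Fill a capillary, seal both ends and tape it flat. Calibrate pixels with a stage micrometer and focus at mid-depth with a 20× or 40× objective, away from wall drag. Record without the magnet to check for drift.
- Fix the magnet level with the capillary, its pole facing the viewing area, using plastic spacers for three distances such as 3, 5 and 8 mm. Have the modellers calculate the field and gradient from its dimensions and grade, ideally checked with a borrowed gaussmeter.
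- Record 10 to 20 second movies, using fresh suspension each time. Expect a few to perhaps a hundred micrometres per second, which 50 fps handles well. Collect about 200 tracks per distance over three fillings, and note the temperature.
- Use TrackMate in Fiji, rejecting clumps and stuck beads. Fit position against time along the direction of pull, since frame-to-frame speeds are inflated by Brownian motion.

In weak fields, mobility is velocity divided by B times its gradient over µ0. However, these beads begin saturating at tens of millitesla, and near a block magnet velocity tends to follow the gradient alone. Report velocity divided by gradient at each field strength, along with buffer viscosity, and cover the fields the chip will use. If a twofold dilution lowers the speed, beads are interacting, so dilute further.

For 95% capture, design around the fifth percentile. The minimum length is roughly mean flow speed times crossing distance divided by that bead speed. I'd double it, and scale up for viscosity if the real lysate is thicker.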